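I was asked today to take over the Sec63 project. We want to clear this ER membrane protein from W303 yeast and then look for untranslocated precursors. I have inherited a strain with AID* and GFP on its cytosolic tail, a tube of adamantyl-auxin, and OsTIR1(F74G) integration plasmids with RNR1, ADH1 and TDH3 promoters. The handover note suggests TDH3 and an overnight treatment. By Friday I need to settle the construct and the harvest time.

My instinct agrees with the note, but is receptor really what limits degradation? With ADH1 it should already be sufficient. TDH3 could cost me twice, by eroding Sec63 in my untreated control and by leaving more after treatment. Perhaps surplus receptor holds target and ligase apart, though that is unproven. I will integrate the ADH1 version.

Overnight also seems far too long. Moderately abundant membrane proteins can fall about 90% in half an hour and over 95% in an hour, so I will pencil in a 60-minute harvest. To confirm it, I will dose growing cells at 0.5 µM and read F(t) at 0, 15, 30, 60, 90 and 120 minutes.

I also need untagged cells, B, and my receptor-free parent, N. Then 1 − (F(0) − B)/(N − B) gives basal loss, and (F(t) − B)/(F(0) − B) gives what remains.

These expectations come from only a few proteins. If mine stalls above 10%, I will try RNR1 beside ADH1 before considering more receptor or an ER-targeted version.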